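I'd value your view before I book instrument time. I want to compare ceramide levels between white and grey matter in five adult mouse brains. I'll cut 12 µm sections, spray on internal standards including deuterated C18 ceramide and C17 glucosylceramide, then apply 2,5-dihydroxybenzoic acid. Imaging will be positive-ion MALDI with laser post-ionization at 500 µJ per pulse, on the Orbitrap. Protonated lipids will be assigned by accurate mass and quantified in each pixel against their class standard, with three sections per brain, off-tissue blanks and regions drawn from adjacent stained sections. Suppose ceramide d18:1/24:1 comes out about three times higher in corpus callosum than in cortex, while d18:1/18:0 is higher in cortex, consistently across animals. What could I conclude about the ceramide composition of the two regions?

An ion with the mass of ceramide need not have been ceramide in the tissue. During desorption and post-ionization, hexosylceramides can lose their sugar, giving ions identical in formula to protonated ceramide and its dehydrated form. Neither accurate mass nor tandem MS of those ions reliably reveals their origin.

This matters because myelin is very rich in galactosylceramide and sulfatide, with 24:1 among the main chains. These exceed free ceramide by roughly one to two orders of magnitude, so conversion of just a few percent could rival the real signal and generate the threefold contrast. Deuterated ceramide corrects for ionization but cannot remove this contribution, and off-tissue blanks contain no myelin. The artefact would be consistent across animals.

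The 18:0 signal could similarly receive fragments from sphingomyelin and gangliosides. Its direction is more credible because neurons are rich in C18 ceramide, although its magnitude remains uncertain.

The images therefore would not establish that free ceramide 24:1 is threefold higher in corpus callosum. Much of that signal probably reports myelin glycolipids, even if some true enrichment exists. Before the full booking, spray C17 glucosylceramide onto tissue without any C17 ceramide and look for d18:1/17:0 ions at m/z 552.535 and 534.524, comparing with unsprayed tissue at several pulse energies. Applying that fragment-to-parent ratio to endogenous hexosylceramide 24:1 estimates its contribution. Regional ceramide composition should then be established by LC–MS/MS of dissected tissue, which separates the precursors before ionization.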